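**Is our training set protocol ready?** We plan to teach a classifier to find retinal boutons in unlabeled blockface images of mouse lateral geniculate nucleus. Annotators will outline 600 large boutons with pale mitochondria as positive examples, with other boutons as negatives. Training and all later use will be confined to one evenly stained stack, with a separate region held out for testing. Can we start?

**Best answer:** Most people would worry about staining differences between specimens, but you are staying within one uniform stack.

I would look at how a single visual rule defines your ground truth. When a second population meets such a rule, it silently acquires the first one's name. In early zebrafish embryos, a gene used to mark progenitors of the habenulae, a pair of brain structures, also marks nearby pineal neurons, so embryos lacking those progenitors can seem to have them.

Your second population is the F2 bouton, an interneuron's dendritic terminal. The classifier could learn to call these retinal, overcount retinal input, and still test beautifully, because the held-out labels would contain the same mistake. Reports from different labs are mixed, so find out how often this happens with your staining.

Fix the labels first. F2 boutons are about as large as retinal ones and can have pale or ambiguous mitochondria, so your rule cannot establish origin. Take candidates of all sizes and examine their whole surfaces, relabeling any that both makes and receives synapses as F2. Trace the remainder, moving those with interneuron parents to the negatives and keeping those on axons with consistently pale mitochondria as positives. Leave unresolved cases out of training, and record how many pale boutons proved to be F2.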